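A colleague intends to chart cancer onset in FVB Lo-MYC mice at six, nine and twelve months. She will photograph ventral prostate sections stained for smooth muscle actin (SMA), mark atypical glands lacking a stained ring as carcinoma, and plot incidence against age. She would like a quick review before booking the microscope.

Reading absent rings as cancer is customary, but could date onset too early. Cribriform intraepithelial lesions in these mice frequently lack most SMA yet retain basal cells. She should require extension into stroma and add p63. Buds crossing SMA gaps are apparent microinvasion, while unequivocal carcinoma needs infiltrating glands devoid of basal cells, checked at a deeper level. This scheme isn't proven more accurate, and whether a full gap with basal cells remaining already represents invasion is an open question. I recommend plotting two onset curves, one per category.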